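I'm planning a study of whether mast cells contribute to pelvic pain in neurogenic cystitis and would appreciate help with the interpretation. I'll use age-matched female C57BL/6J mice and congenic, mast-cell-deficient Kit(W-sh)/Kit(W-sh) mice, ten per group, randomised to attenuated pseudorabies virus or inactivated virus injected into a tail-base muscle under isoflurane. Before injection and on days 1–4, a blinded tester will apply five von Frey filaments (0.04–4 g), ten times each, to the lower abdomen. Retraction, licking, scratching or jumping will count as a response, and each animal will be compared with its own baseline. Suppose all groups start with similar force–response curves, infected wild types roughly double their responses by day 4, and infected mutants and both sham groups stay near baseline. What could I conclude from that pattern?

The pattern indicates that active virus produces referred pelvic hypersensitivity and that mast cells contribute to its development. The flat sham groups exclude injection, anaesthesia and repeated testing as the cause.

Could the mutants simply be unable to show pain? Their normal baseline force–response curves demonstrate that they detect the filaments and perform the very behaviours you score. A general defect would therefore have to spare those responses while abolishing visceral sensitisation independently of mast cells. Baseline testing cannot strictly exclude that, but these mice are not known to be broadly pain-insensitive, whereas mast cell mediators are well-established sensitisers of bladder afferents.

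Analyse change from baseline with the mouse as the unit, testing the genotype-by-infection interaction. Because W-sh alters Kit expression beyond mast cells, restoring the response by mast cell reconstitution would be the step from support to a firm cellular assignment.

The straightforward interpretation holds: the mutants are protected from virus-induced pelvic hypersensitivity through day 4, which is good evidence for a mast cell contribution.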